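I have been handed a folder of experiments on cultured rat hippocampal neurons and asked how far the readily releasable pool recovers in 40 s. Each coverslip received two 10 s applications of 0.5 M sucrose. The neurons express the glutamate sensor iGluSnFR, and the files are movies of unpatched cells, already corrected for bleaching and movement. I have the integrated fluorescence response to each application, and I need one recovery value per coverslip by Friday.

These signals arise when sucrose releases primed vesicles and their glutamate lights up the sensor. Paired sucrose pulses make me wary in whole-cell voltage clamp, where the first pulse can raise access resistance, shrink the second current and understate recovery. But these cells were imaged without a pipette, so I have no access resistance to measure or correct. I will subtract the steady level from each response and divide the second integral by the first, as usual. I will report that ratio for each coverslip as recovery of the sucrose-evoked signal at 40 s.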